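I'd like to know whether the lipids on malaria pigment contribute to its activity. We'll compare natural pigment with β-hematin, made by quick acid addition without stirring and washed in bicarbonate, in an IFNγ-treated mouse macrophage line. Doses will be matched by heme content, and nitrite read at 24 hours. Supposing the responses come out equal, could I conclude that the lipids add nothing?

Unequal pigment loading would be most reviewers' objection, and your heme matching answers it.

However, your stand-in may differ from the original in grain as well as coating. Finer solids offer cells more surface, and a gain from that could conceal the loss of something else.

Your synthesis favours clumped nanocrystals. At 50 µg/ml, these roughly triple IFNγ-induced nitric oxide in a mouse macrophage line, while parasite-sized synthetic crystals double it, probably owing to surface area. A tie could therefore mean that small size on one side balances lipids on the other, and you would dismiss a real contribution.

So no, and don't assume that nanocrystals must exceed natural pigment either. It can outdo acid-precipitated hemozoin, although that evidence is thin and lacks crystal sizes. Remake yours, stirring during dissolution and a 20-minute dropwise acidification to pH 4, then holding it still at 70°C for 18 hours. Confirm uniform 0.8–1.0 µm crystals by scanning electron microscopy. Then make your heme-matched comparison, including lipid-stripped natural pigment.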